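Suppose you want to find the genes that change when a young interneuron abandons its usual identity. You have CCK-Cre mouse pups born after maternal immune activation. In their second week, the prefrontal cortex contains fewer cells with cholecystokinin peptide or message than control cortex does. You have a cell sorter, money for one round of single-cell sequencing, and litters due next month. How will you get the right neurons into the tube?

Stain for Cre protein in treated pups at the age when you would inject a label. That tells you whom you can collect. Pair Cre with cholecystokinin peptide on some sections and with its transcript on others, and do likewise in controls. Animal by animal, calculate the number of Cre-positive cells lacking the marker over the number of all Cre-positive cells. If exposure raises that ratio and leaves the denominator steady, the affected neurons are still within reach.

Why should that be possible? You might expect Cre to vanish along with the marker. But the enzyme may linger, or transcription too faint to detect may replenish it. Either way, it can switch on a virus, with no reporter allele in the mouse.

Now use your age-matched controls to establish specificity. For this driver, you would hope to find the marker in roughly nine of ten Cre-positive cells. Stain additional ages to locate the window, then promptly deliver a fast Cre-dependent fluorescent vector. Herpes simplex vectors give you signal within days, while AAV generally needs weeks to peak.

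Next, sort all the fluorescent neurons. They are the transduced cells that had enough Cre sometime between injection and harvest. Classify them by marker and transmitter afterward. If your analysis removes cholecystokinin-negative cells as contaminants, your gene list will mostly describe the neurons that changed least. Remember, too, that the harvest cannot date an individual cell's marker loss.

In parallel animals, test leak with Cre-negative littermates, and test death with apoptosis staining and total neuron counts. In sections, take the treated-minus-control number of labeled, marker-negative cells and divide by labeling efficiency. If that falls below the loss of marker-positive cells there, your sample probably misses some affected neurons.

Support for this approach is thin and comes from newborn mice. Should your stain show no retained Cre, move the injection earlier or use permanent lineage labeling.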